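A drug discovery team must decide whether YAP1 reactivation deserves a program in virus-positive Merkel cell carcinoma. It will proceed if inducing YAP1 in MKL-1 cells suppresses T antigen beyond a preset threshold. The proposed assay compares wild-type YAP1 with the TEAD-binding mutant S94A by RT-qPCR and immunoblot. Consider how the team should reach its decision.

**1. How could a quick reading wrongly put YAP1 over the threshold?**

It would count an increase in the control as therapeutic benefit. In MKL-1, S94A drives T antigen transcripts and large T protein upward. Wild type cuts the transcripts by about half, but the cut looks deeper when measured from the mutant's level.

**2. What should the team measure instead?**

It should induce wild type, S94A and same-vector GFP with 2 μg/mL doxycycline, in biological replicates with uninduced partners. RNA is assayed on day 3, when medium and doxycycline are replenished, and large T is blotted on day 6. Each construct is compared with induced GFP, and fractional suppression is 1 − (wild type/GFP). S94A still reveals whether suppression needs TEAD binding.

**3. Which result should govern the program, and does it carry over to tumors?**

The GFP-based value should govern it. Whether the mutant also raises T antigen in tumors remains unknown, so tumor experiments will need their own neutral control. The team should advance only if suppression relative to GFP clears its threshold.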